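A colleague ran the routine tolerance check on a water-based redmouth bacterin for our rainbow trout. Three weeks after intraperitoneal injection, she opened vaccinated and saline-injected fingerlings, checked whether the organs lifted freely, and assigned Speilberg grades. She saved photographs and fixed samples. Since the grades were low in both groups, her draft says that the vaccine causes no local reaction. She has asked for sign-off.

The draft establishes only that adhesions were minimal at three weeks. Even plain bacterin can leave pigment in trout whose organs lift freely, and the scale disregards pigment until grades 5–6. Before sign-off, she should regrade both groups' photographs for pigmentation and adhesions separately (0 none, 1 single, 2 moderate, 3 extensive), inspecting the fat beneath the injection site. These grades still miss fluid and microscopic fibrin, so she should also check for distension and stain both groups' tissues with martius scarlet blue. Anything she cannot recover should be reported as unassessed.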